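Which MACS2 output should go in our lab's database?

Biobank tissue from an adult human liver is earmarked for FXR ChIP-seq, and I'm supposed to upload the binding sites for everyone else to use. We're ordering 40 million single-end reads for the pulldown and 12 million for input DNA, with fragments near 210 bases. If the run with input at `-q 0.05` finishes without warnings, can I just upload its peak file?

Uploading straight away could pass off barely enriched regions as sites that survived a stricter test. Input can add peaks, and in one human liver FXR dataset it raises the count about eightfold at your cutoff. Thin input coverage is one suspected reason, though some additions could be real weak binding.

Set `--nomodel --extsize 210`, and make otherwise identical runs with and without `-c`. Filter both against the artifact blacklist, then extract the additions:

`bedtools intersect -v -a with.narrowPeak -b without.narrowPeak`

If there are only a handful, upload the input version. Otherwise, check the input's usable depth and scan for the FXR motif in both the additions and random regions of similar length and GC content. Don't judge by height, as even false peaks were picked for having many reads. A clear motif excess supports the input version.

Should the additions be flat and short of motifs, start by trying a better input, or the no-control file minus peaks mirrored by input pileups. Upload that alternative if it keeps targets such as NR0B2 and looks better on those same checks.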